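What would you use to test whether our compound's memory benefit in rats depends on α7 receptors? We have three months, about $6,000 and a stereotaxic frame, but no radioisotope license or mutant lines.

I'd try to block the benefit with the α7 antagonist methyllycaconitine (MLA), infused into a lateral ventricle. Systemic MLA sometimes works, but it enters the brain poorly and may leave most receptors free, making a negative result inconclusive.

Use your established task with four conditions: vehicle, compound, MLA and both. Plan on about 12 rats per group, adjusted to your effect size, or 16 in a crossover if the task is repeatable, as object recognition is. The crossover should fit your budget more comfortably, but price housing first.

Typical adult coordinates are 0.8 mm posterior to bregma, 1.5 mm lateral and 3.5 to 4 mm below the skull. Allow a week for recovery, and check placement by the drinking response to angiotensin II. Pilot MLA at around 10 µg in 2 to 5 µL, infused slowly 10 to 15 minutes before your compound, and lower the dose if it impairs performance alone. Allow a month each for surgery and piloting, testing, and follow-up.

Loss of the benefit without impairment from MLA alone supports α7 dependence, provided controls perform above chance. Because concentrated MLA can block other nicotinic receptors, spend any remaining money on a DHβE comparison. Bilateral hippocampal infusion is better if you want to locate the effect.

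If surgery proves impractical, try NS-6740, which enters the brain well and desensitizes α7. The mouse dose is 10 mg/kg s.c., 10 minutes before the compound. In rats, confirm that it blocks a known α7 agonist without affecting performance alone, and have a licensed collaborator measure brain occupancy before trusting a negative result.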